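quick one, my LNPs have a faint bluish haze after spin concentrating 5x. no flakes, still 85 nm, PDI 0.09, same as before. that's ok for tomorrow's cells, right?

Yes, that's fine for tomorrow. A faint bluish haze is normal light scattering from nanoparticles, and it shows more at five times the concentration. With unchanged size, a PDI of 0.09 and no flakes, there's no sign of aggregation.

Keep them at 4 °C overnight, don't freeze or vortex them, and mix gently before use. Spin filters lose some material, so dose from a quick RiboGreen reading if the exact amount matters.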